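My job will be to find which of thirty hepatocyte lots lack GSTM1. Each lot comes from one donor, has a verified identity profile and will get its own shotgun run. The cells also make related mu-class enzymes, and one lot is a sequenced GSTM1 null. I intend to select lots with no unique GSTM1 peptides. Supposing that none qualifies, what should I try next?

The natural suspicion would be mixed donors, but these are verified single-donor lots. I should question my definition instead, since it requires perfect silence from an assay that handles many similar molecules in succession. If such an assay has any floor of stray signal, true negatives will fail the requirement, and looking harder may only collect more strays.

Lots without the gene can give several unique GSTM1 peptides. These might be left over from other injections or misassigned from relatives, and I can't assume either. Inspecting the preceding run wouldn't reveal misassignment anyway. I could end up rejecting every useful lot, and relaxing to the two-peptide rule might not rescue them.

So my next move would be to reanalyse the files for breadth and strength of signal. I'll keep peptides matching GSTM1 alone, and call the residues they cover across all thirty lots the scorable region. For each lot I'll calculate the percentage of that region observed, and plot it against the mean count of non-overlapping peptides along it.

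The sequenced null will show where background lies. Lots near it, with scattered peptides far weaker than in clear positives, are probably negative even if they cover a sizeable part of the region. Positives should be strong almost throughout. I'll draw cutoffs in the gap, leave intermediates open, and check that an abundant relative expected in every lot doesn't fall along with GSTM1.

Rerunning with tandem mass tags would cost me the coverage test and leave me comparing intensities against the null within each batch. I'll use the separate runs and confirm the chosen lots by sequencing.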